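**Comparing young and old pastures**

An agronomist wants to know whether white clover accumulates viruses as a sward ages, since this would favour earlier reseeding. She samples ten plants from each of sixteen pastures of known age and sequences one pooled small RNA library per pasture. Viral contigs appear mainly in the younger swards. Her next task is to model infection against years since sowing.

Viral small RNAs are products of host defence, and their yield reflects both virus abundance and silencing activity. It can be so low that a fully infected pool appears negative after deep sequencing. A rich library from one pasture consequently cannot calibrate detection in another. If yield falls in older plants, a regression on sequencing calls could even reverse the true trend. Such an age effect is not established, but comparing reads with individual tests across sward ages will help reveal it.

Build the response variable as follows.

1. Reserve some of each plant's extract before pooling.
2. Compile candidate viruses from all libraries and from local records.
3. Assay all sixteen pools by RT-PCR regardless of read counts, using controls and primers that match local variants.
4. Sequence the amplicons, and re-extract unexpected positives.
5. Test the members of each RT-PCR-positive pool singly, and record positives out of plants tested, with a binomial interval.

Model these counts against age, treating the pasture as the replicate. A pasture with only sequencing data has an undetermined count and must never enter as zero.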